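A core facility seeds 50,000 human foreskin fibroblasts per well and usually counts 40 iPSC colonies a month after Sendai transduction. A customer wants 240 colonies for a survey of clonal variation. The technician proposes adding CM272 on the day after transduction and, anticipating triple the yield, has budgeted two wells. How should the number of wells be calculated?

A colony requires a cell to keep its factors and then respond, so colonies = cells × fraction retaining vector × conversion probability.

CM272 raises the last term, roughly tripling lentiviral or episomal yields. However, it also induces interferon genes, which may halt Sendai's RNA replication and push the middle term to zero. Multiplying by more wells then achieves nothing.

Omit the drug and seed at least 240 ÷ 40 = 6 wells, or change to episomal plasmids. Evidence for this mechanism is slight, so check it by following vector RNA and viability in spare treated and untreated wells.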